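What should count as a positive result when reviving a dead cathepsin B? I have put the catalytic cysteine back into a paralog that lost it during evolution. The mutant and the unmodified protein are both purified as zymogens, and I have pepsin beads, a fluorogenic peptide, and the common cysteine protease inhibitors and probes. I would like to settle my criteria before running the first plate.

Most people require near-complete inhibition by 10 µM E-64, but that can reject a real rescue. The paralog's remaining substitutions may impair inhibitor and probe binding, and the revived enzyme may rapidly digest itself. Such behavior is sparsely documented, so check yours with an inhibitor titration and an activation time course. Activate for minutes, add pepstatin, remove the beads, and read immediately. Count reproducible cleavage that increases with processing and concentration as positive, provided the pepsin-only mock and identically treated parent remain at background. Verify by gel that the processed parent survived. Weak inhibition or absent labeling does not cancel that result.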